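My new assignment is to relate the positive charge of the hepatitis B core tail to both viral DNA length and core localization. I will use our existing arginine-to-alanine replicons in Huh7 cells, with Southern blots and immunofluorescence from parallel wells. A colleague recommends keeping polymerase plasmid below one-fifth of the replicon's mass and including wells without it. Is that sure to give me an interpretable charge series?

Yes, it is a workable recipe, and a strong nuclear phenotype can remain visible at that dose. It does not guarantee the whole series. Nobody has shown that this ratio beats others or preserves subtle phenotypes, which my intermediate mutants may have. Reports indicate that the nuclear share tends to slip even with little helper, and that excess weakens it further. If I optimized for the strongest Southern signal, I could flatten the relationship between charge and location.

My order of work will be as follows.

1. I will fix the replicon at 1 µg and try 0.15 µg of polymerase plasmid, giving companion wells 0.15 µg of empty vector instead.
2. I will pilot both conditions on a known nuclear mutant and wild type. Wild type needs measuring because it can be substantially nuclear, particularly early or when weakly expressed.
3. I will harvest together, use one antibody, and count the fraction of core-positive cells with mainly nuclear staining on coded slides.
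4. I will compare core by Western blot and match expression before believing any shift.
5. If both fractions hold with helper, I will keep the dose. If either declines, I will lower it and repeat.
6. I will run every mutant with and without that dose, calling one cytoplasmic only if it is also cytoplasmic without helper.

I should expect only partial recovery of DNA synthesis. Weak or short products may reflect the altered core itself, so they do not by themselves justify more polymerase. Raising the dose for just the poorest mutants would also make helper vary along with charge.

I will plot DNA length against charge at one checked dose, and put both localization curves, with and without helper, beside it.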